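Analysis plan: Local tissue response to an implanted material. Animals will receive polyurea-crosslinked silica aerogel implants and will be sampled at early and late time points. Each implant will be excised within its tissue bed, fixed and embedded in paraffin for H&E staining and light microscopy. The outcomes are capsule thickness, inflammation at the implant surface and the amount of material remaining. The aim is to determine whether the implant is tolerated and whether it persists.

Slide specification. All sections will be mounted on glass coated with egg albumin, and the histology order will state this explicitly. Although the aerogel remains through processing and microtomy, it is readily shed from poly-L-lysine, silane and Superfrost slides early in staining. The vacancy mimics resorption or a cyst, and loss of adherent cells can lower inflammation scores. Albumin can preserve the implant through staining and coverslipping. Polymethylmethacrylate embedding on plastic slides will be avoided because the plastic's refractive index hampers microscopy.

Collection and cutting. Implant presence, dimensions and condition will be logged at excision as the reference for any later loss. Sections will be cut at 5 µm, with reserves to allow for uneven slices of the hard material.

Retention check. The coating evidence is sparse and failure rates are unknown. One study section and one section of unimplanted aerogel will therefore be stained first, with inspections before dewaxing and after coverslipping. Absence at the first inspection will prompt a review of cutting and transfer. Loss between inspections will be classed as adhesion failure. The batch will wait until retention is confirmed.

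Scoring. The assessor will be told the coating and will evaluate surface inflammation and remaining material where implant and interface are intact. Stain uptake, striations, darker regions and uneven focus will be compared with the unimplanted control before receiving any biological interpretation. Surface contact will not be reported as pore ingrowth, since nanometer-scale pores are unresolvable by light microscopy.

Missing data. Any block yielding a gap will be recut onto albumin. Where this is impossible, the surrounding tissue will still be scored, while the implant area and any disrupted interface will be entered as not assessable. They will never be entered as zero, and no claim of degradation will rest on a gap alone.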